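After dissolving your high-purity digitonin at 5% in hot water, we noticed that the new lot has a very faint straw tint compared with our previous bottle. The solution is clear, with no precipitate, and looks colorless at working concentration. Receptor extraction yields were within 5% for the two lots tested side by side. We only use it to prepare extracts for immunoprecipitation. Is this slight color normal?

Yes, a very faint straw tint is normal in a 5% digitonin solution. Digitonin is purified from plant material, and traces of colored compounds can vary between lots, even in high-purity grades.

Your solution is clear, and extraction yields within 5% are comfortably inside ordinary assay variation. You can use the new lot for immunoprecipitation at the same concentration as before, with no further purification or testing.

Concentrated digitonin can turn cloudy or precipitate on standing, particularly in the cold, so it is best prepared in small batches. If that happens, reheat the stock to about 95 °C until it clears, then cool it before adding it to your extraction buffer.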